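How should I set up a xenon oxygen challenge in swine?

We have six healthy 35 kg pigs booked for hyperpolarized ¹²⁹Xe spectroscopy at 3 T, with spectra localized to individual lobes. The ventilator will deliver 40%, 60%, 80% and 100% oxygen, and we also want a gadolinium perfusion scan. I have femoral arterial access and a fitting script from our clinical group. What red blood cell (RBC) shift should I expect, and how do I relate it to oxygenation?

A quick prediction from the clinical calibration would put the peak near 218 ppm and keep it there, because all four settings saturate arterial hemoglobin. That would miss both its position and its response. The pig peak sits near 211 ppm on room air and moves down as oxygenation increases, the reverse of human blood. It appears to keep descending after saturation, so calibrate against arterial oxygen pressure (PaO₂).

1. Between about 180 and 390 mmHg, plan on RBC shift ≈ 208.8 − 0.01 × (PaO₂ − 180) ppm. Across your settings, expect to lose about 2 ppm, with a line roughly 10 Hz broader and an RBC-to-membrane ratio about a fifth higher.

2. Randomize the settings or repeat the first one at the end. Wait about 20 minutes at each, draw arterial blood just before scanning, and use the same lung inflation every time. Give gadolinium last, since it could confound the shifts.

3. Check your script's bounds, which may exclude the pig peak altogether. Take starting values from your own averaged spectrum, then fit in the time domain with Lorentzian gas and RBC lines and a Voigt membrane line.

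4. Report gas-referenced shifts and the RBC-membrane gap. The membrane should stay near 197 ppm, moving only about 0.1 ppm, while the gap closes from around 12 to 10 ppm. If both peaks travel equally, suspect the reference.

5. Regress shift on measured PaO₂, accounting for repeated measurements within pigs. Use your middle settings to test curvature. Try a − b × ln(PaO₂) as well, particularly if you later include hypoxia.

6. If you want to predict PaO₂ from spectra, keep linewidth and its interaction with shift only if they help in pigs left out of the fit. Compare each lobe with itself, since both quantities vary regionally.

The evidence behind these figures is sparse, so let your own calibration replace them. Regional oxygen maps based on systemic arterial samples are unvalidated, and your curve should not be applied to people, other species or diseased lungs.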